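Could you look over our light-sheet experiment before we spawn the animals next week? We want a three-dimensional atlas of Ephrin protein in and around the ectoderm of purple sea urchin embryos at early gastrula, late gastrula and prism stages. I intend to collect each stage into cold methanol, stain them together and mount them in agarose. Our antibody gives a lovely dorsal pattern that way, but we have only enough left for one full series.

Change the fixative before you collect anything. Methanol gives that attractive pattern while losing the basal cytonemes where most Ephrin signal resides, so your atlas would omit up to 15 µm of the ligand's reach. Formaldehyde in seawater or PBS has the same fault. Here is my plan.

1. Make fresh PEM fixative, initially 4% formaldehyde with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8.
2. Draw off nearly all the seawater, add at least 20 volumes, and leave for 20 minutes at room temperature. Rinse gently in PBS.
3. Rehearse with phalloidin before using antibody, alongside seawater formaldehyde. PEM and the timing have worked in urchins, but the other conditions are general practice. Choose a formulation that keeps long basal projections and an intact blastocoel.
4. Check that your light sheet detects those projections as a confocal does, since they are only 0.1–0.2 µm wide.
5. Fix every stage identically, then block and stain for Ephrin and actin. Include the blastocoel in each reconstruction.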